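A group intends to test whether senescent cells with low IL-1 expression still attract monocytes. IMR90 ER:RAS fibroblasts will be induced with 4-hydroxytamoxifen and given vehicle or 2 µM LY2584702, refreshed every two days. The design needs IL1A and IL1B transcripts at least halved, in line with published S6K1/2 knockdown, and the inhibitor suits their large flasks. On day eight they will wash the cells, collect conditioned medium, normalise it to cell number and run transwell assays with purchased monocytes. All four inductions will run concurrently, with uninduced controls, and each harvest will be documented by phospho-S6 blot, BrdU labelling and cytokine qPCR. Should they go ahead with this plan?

The transwells will count monocytes moving towards medium from inhibitor-treated cells. For that count to say anything about senescent cells with low IL-1, the cells must be arrested, the drug must reach its target, and reaching that target must at least halve IL1A and IL1B. BrdU addresses the first requirement and phospho-S6 the second. The expectation for the third is borrowed from knockdown, which is a different intervention.

Knockdown depletes both S6K1 and S6K2 proteins, whereas LY2584702 inhibits catalytic activity and is chiefly characterised against S6K1. Residual S6K2 activity, recovery between doses or feedback in the pathway could leave IL-1 transcription high even with a convincing loss of phospho-S6. The drug may well work, but nothing stated shows that it does so at 2 µM over eight days in these cells.

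Other concerns are smaller. Washing limits drug carryover to the monocytes, normalisation handles differences in cell number, and uninduced controls give the baseline attraction. The cytokine qPCR also means that a failure to lower IL-1 would be noticed, so the group is unlikely to draw a false conclusion.

The difficulty is when they would notice. With all four inductions running concurrently, the first evidence that the required cells exist arrives after every large flask has been used, and probably after the monocytes have been bought. If IL-1 stays high, all four replicates fail together and say nothing about their question. A small trial costs about ten days and a few wells, which is a reasonable price for testing the condition on which the whole design depends.

They should first run one small induction with vehicle and inhibitor on the intended schedule, taking their planned qPCR, blot and BrdU readings on day eight. If both transcripts fall by at least half and arrest holds, they should launch the four inductions unchanged. Otherwise, they should switch to S6K1/2 knockdown and hold it to the same threshold before scaling up.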